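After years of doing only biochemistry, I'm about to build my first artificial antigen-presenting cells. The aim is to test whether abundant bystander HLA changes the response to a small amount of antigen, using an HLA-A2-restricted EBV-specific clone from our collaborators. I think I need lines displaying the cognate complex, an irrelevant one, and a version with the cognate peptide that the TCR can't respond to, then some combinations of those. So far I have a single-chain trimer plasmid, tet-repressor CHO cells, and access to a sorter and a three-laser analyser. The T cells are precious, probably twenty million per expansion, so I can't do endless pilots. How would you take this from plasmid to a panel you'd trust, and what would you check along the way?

I'd make one line with inducible cognate trimer, then add constitutive bystanders to it, so every comparison shares the same antigen integration.

First, transiently express the cognate and irrelevant trimers and confirm that only the cognate activates your clone. Use disulfide-trapped trimers to limit peptide exchange, and give antigen and bystander different extracellular tags, because anti-A2 cannot distinguish them.

For your unrecognised variant, start with V152E (mature heavy chain numbering), which can abolish recognition while sparing expression and CD8 function. The familiar K66A can leave residual activation and lower expression, even with a tethered peptide. These mutations are clone dependent, so screen V152E and a few other helix substitutions in the cognate trimer. Accept only one that gives background responses at high expression, and confirm this in stable cells.

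Put the sequenced cognate construct under a tet-operator promoter, sort single cells, and choose two clones with low leak and uniform induction across roughly 0.01 to 100 ng/ml doxycycline for 24 hours. Add empty vector, irrelevant trimer or unrecognised trimer, then sort pools for matched bystander expression. An irrelevant D227K/T228A bystander tests CD8 dependence, but that mutation leaves TCR binding intact, so it can't provide your unrecognised variant. Allow about three months, test for mycoplasma and bank early.

The crucial check is that bystander expression doesn't change surface antigen, so measure both tags in every experiment. Always include uninduced cells, since T cells detect leak that cytometry misses. Leak may even provide your low dose, but if it saturates the response, choose a tighter clone.

Use 10,000 T cells with 20,000 CHO per well and measure overnight interferon gamma, so a full plate costs just one million. If responses are weak, add human ICAM-1 throughout.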